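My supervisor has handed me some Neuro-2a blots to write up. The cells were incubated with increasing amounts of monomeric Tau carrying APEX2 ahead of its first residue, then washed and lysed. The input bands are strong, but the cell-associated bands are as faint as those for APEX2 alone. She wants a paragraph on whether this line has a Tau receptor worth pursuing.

I can't call these cells receptor-negative. An N-terminal enzyme can erase Tau's surface binding even with the heparin-binding repeats present, apparently by hiding another binding region. That explanation is unproven, but I can test the placement.

I'll move APEX2 to the C-terminus and titrate both fusions and free enzyme around 200 nM, serum-free, for 30 minutes at 4 °C. After cold washes and blotting, I'll subtract the free enzyme signal. If only the new fusion rises, I'll use it to seek receptors. If both stay flat, untagged Tau comes next.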